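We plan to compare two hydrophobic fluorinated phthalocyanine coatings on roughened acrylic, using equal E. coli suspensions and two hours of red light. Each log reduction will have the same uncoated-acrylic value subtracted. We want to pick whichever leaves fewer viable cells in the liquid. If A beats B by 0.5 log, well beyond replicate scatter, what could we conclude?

You are subtracting a surface that can lower counts by itself, and active references make treatments look weaker. Bare steel does this to antiviral coatings by depleting some viruses during long wet contact. Similarly, rough acrylic removes bacteria, probably by adhesion, while a fluorinated coating can nearly abolish that loss, so subtraction understates killing.

To mislead you, though, that error must reach the quantity on which you decide. Both your scores lose the same number, which cancels when you compare them. You could conclude that A leaves about a third as many viable cells in the liquid as B under these conditions. Run the comparison as planned, and pick A if it comes out that way.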